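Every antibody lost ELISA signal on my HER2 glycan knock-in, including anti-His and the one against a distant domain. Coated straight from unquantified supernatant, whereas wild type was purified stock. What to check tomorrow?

Most likely there was very little HER2 on the plate. Losing anti-His and the distant epitope together points to missing antigen, and supernatant coats poorly because other proteins compete for the plastic. The next possibility is that the new glycan impaired folding and secretion, followed by a construct error such as a frameshift.

Tomorrow, run an anti-His Western on the supernatant and any saved cell pellet, alongside 10, 30 and 100 ng of purified wild type. Also coat wild type at 2 µg/mL in both your usual buffer and spent mock medium, for two hours at 37°C. If the medium kills that signal, coating alone can explain your result.

If the mutant is secreted, nickel purify it and coat at matched concentration. For a quicker answer, capture it from supernatant with the distant-domain antibody and detect with biotinylated test antibodies, treating wild type identically. Set that capture plate coating tonight at 2 µg/mL.

If it is only in the cells, try expression at 32°C or move the glycan to another exposed position, away from cysteines. If it is in neither, sequence the plasmid and retransfect alongside wild type.

Only call an epitope once the distant antibody binds both proteins comparably.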